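Does agreement between two protocols show that both are harmless? Tissue can be digested warm or cold to release cells for RNA sequencing. Either way, the cells activate heat shock genes. Comparing the two therefore hides their shared response, which gets mistaken for native expression.

Likewise, muscle precursors given DNA in suspension make few fibres whether plated at a moderate or a high number. Detachment and concentrated delivery polymer, common to both attempts, may be responsible. In each case, the variants retain the handling that matters.

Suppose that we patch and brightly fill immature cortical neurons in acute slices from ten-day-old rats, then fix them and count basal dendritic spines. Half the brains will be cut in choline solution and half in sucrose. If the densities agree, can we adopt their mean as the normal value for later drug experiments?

Both arms expose responsive cells to injury before measurement, so both could shift together. The cutting solutions correspond to the two temperatures or cell numbers, while slicing and filling go untested. Agreement could thus endorse a baseline that is too low.

Immature adult-born granule cells can show about 45% lower density in bright fills than after perfusion, possibly because spines retract. Do not assume that young neurons gain spines as sliced CA1 does. For these cortical cells, loss is a suspicion to test as follows.

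1. Obtain a brightly labelled, perfusion-fixed baseline matched for age and dendritic region.
2. Divide mean filled density by that baseline, keeping slice timing and fixation constant.
3. Count unpatched labelled neighbours to separate slice preparation from filling.
4. Compare drug and control within one preparation, without pooling. Ratios appear to carry over better than densities in granule cells, so check that here, and base sample sizes on the difference expected in the preparation you will use.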